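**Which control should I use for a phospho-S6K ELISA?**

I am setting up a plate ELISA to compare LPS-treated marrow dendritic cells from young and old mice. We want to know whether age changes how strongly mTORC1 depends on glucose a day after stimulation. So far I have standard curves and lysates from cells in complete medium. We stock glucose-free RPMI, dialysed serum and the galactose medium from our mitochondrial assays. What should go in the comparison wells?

Most people would reach for the galactose medium, but it could make both ages look glucose-independent. Activated dendritic cells respire well enough in it to avoid switching on AMPK, so S6K stays phosphorylated even as HIF1α is lost.

Use your glucose-free RPMI and dialysed serum, adding back only glucose at 0, 1, 2 and 10 mM. Wash cells into these after 8 hours of stimulation and collect them around 20 hours afterwards. Compare the fall in pS6K between ages, checking viability and pACC in both, since their thresholds may differ.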